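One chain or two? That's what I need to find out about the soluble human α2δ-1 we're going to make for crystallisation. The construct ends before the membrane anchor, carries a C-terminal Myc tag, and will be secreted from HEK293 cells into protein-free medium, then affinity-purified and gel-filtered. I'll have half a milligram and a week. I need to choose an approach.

Serum proteins posing as extra chains would be the obvious worry, but this medium contains none.

The weaker point is that the standard test, watching the large band after reduction, follows only what stays behind. An apparent size isn't a weighing, and it can fall without any material departing.

I know that this applies to truncated α2δ-1 from these cells, though no one knows the cause. Mostly uncleaved preparations run some 20 kDa lower with DTT. I'd see the direction and size expected for loss of δ, and answer "two" when the truth was mainly "one".

So I'll follow the C-terminus and the mass instead. First comes a Myc blot of reduced and unreduced protein. A strong reduced band near 180 kDa, with only a faint one near 25 kDa, would mean minor cleavage at most. Next I'll reduce an aliquot overnight at 4 °C in 10 mM DTT, desalt, and run linear MALDI-TOF against untreated protein. If the tag stays and the masses match within about 0.1 kDa, I'll report mostly one chain.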